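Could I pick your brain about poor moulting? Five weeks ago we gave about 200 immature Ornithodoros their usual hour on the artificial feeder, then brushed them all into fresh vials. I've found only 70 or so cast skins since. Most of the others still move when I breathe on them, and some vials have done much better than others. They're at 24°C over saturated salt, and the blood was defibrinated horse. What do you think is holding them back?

My best bet is that many never took a full meal. Soft tick nymphs generally need one to moult, and brushing everything off together mixes fed, partly fed and unfed ticks, all of which can stay lively for months. These are the causes I'd consider, in order.

1. They fed poorly. Differences between vials could reflect life stage, membrane thickness, cool spots, crowding or ticks offered blood too soon after their last moult. Refeed the thin ones in small groups, in darkness, with fresh blood at 37°C measured at the membrane. Stretch the membrane thinner if it's Parafilm, and let them drop off by themselves, allowing up to two hours.

2. They fed but are slow. At 24°C, larger nymphs in particular can take more than five weeks, so vials holding later instars would lag. Move them to 27 or 28°C and give them another three weeks.

3. You're missing skins. Small ones crumble or hide in paper folds, and newly moulted ticks look flat, much like unfed ones. Search each vial over a dark tray and compare body sizes.

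4. Some vials are too dry. Suspect this if ticks are shrivelled or stuck in their skins. Check that the mesh is clear and that the salt is a wet slurry of sodium chloride (75% humidity) or potassium chloride (85%).

The quickest test is to sort one good and one bad vial under the scope. Mostly flat or half-filled ticks that haven't grown point to feeding, while plump, dark ones point to delay. Then sort the rest, warm them all and refeed the thin ones.

If the flat ones are larvae (six legs), they may be too small to feed through the membrane. For tholozani, immerse them overnight at 35°C, five per tube in 100 µL of heparinized cattle blood, then wash in phosphate-buffered saline, dry and house singly. This is unproven for other species or larvae much over a month old, so try a few tubes first.

If nymphs refuse again, rub the membrane with hair from an untreated host. If fully engorged ticks still haven't moulted after a month in the warmth, compare another blood source, and ask whether the horse had been given ivermectin or antibiotics.

At future feeds, separate and count the engorged ticks straight away, so you can tell feeding success from moulting success.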